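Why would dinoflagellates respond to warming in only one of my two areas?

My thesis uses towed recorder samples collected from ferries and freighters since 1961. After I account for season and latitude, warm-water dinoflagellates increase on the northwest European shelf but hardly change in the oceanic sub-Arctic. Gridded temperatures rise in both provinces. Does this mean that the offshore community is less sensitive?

Recorder samples come from whichever lanes the volunteer ships happen to sail, and those lanes change over decades. A gradual move along a parallel into colder water could hide all of a province's warming, and your latitude term would miss it. Your offshore samples may thus contain no temperature rise to respond to. That is what I would anticipate in the sub-Arctic, while shelf samples tend to follow their province. Few provinces have been examined and the cause is unproven, so test both of yours.

From a single gridded product, assemble each province's complete record and the subset matching your samples, with your biological binning and weights. Give both the same regression, with categorical month, centered latitude and linear year. Judge agreement by the year slopes and their uncertainty, because a consistently cold subset can still warm correctly.

Follow up a mismatch by modeling the sampled climatology and anomalies separately, charting longitude through time and restricting the fit to continuously covered cells. If it remains, your offshore result describes those lanes and does not demonstrate lower sensitivity.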